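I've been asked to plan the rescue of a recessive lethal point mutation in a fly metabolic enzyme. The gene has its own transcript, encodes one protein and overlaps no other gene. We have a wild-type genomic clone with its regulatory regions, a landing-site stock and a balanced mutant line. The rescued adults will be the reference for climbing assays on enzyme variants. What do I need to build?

My first question is what the transgene has to replace. One coding sequence can be too little when the mutation sits in a message that encodes two proteins. There, the second protein can fall as well, even if it does an unrelated job, and animals rescued to adulthood may still be unwell. My gene's message encodes only the enzyme, so there is no such partner to supply or measure. An ordinary single-gene rescue fits.

The genomic clone is therefore all I need. I'll insert it at the landing site and put each variant at that same site, so that position effects are comparable. Then I'll cross the insertions into the mutant background and identify homozygous mutants by the absence of the balancer marker.

For climbing, I'll match age, sex and transgene copy number, rear the lines together and have the vials coded before I score them. I'll send the wild-type clone for injection and use the adults it rescues as my reference.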